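A yeast biologist would naturally assume that a mutant which dissolves prion aggregates must raise the level of soluble protein. Yet after synthesis is stopped, stable aggregates go on capturing that protein. Extra release may merely flatten a decline, and is revealed by comparison with wild type.

An assay of yeast self-digestion has a related weakness. It relies on the build-up of an activated enzyme, and in rich medium an active mutant can look ordinary, probably because division keeps diluting the enzyme. Arresting division lets the signal build.

In both cases, the amount present reflects what is taken away as much as what is supplied.

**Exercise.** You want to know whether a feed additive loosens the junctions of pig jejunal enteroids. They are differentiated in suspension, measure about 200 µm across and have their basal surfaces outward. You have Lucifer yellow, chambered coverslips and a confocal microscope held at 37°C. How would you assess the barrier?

**Solution.** A lumen is another pool with gains and losses, so its brightness cannot reveal either one alone. Dye corresponds to the soluble protein or the enzyme, and escape between cells to capture or dilution.

The direction of error depends on a further fact. Human enteroids grown this way can concentrate Lucifer yellow in sealed lumens, probably through the apical pump BCRP. If pig cultures do likewise, a harmful additive would dim them and seem beneficial. That is only a suspicion, and even human results differ between laboratories, so run an untreated loading time course first.

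If dye accumulates, brightness is no evidence of leakage. Here the loss is itself what you want to measure. Preload with 100 µM dye at 37°C, starting with 30 minutes, and track lumen-to-bath intensity in about 40 enteroids per group for 90 minutes in calcium-containing medium. Divide each ratio by its value at the end of loading. Finally, add EDTA in excess of divalent cations for 30 minutes. Intact enteroids should hold their signal until then, and lose it sharply afterward.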